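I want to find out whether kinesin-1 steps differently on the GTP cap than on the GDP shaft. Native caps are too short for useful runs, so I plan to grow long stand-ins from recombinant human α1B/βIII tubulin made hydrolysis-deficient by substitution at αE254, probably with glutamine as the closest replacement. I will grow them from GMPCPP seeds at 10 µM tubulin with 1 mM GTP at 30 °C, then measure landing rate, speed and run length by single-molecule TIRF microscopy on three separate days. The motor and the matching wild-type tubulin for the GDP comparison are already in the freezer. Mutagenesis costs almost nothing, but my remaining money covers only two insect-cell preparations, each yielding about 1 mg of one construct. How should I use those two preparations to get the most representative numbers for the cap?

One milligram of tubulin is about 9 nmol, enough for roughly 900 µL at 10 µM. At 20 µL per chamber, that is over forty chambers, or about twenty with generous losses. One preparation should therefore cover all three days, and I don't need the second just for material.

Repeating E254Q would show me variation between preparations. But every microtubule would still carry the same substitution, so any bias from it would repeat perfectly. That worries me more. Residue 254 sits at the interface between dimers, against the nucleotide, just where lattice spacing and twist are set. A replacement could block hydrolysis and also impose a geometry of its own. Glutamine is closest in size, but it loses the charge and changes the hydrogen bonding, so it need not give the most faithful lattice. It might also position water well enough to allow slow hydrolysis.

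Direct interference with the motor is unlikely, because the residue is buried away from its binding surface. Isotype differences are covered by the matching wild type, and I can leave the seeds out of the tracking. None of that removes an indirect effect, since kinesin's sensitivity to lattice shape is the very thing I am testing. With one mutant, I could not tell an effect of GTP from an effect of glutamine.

But would any second mutant be faithful on its own? Limited experimental evidence on these tubulins, rather than anything in their chemistry, suggests that the pure lattices have their own faults and that a particular mixture does better. E254Q does retain GTP, but it grows too fast and curves. E254A nucleates excessively, and E254N grows slowly and binds EB3 in patches. A minority of Q copolymerized with N gives straight, evenly decorated microtubules that grow at about the wild-type rate.

I'll therefore prepare E254Q and E254N, and start with 2 µM Q and 8 µM N in 1 mM GTP. Before using the motor, I'll spend a few chambers on 5 to 30% Q with about 40 nM fluorescent EB3, and choose the fraction that matches wild-type growth speed while staying straight and uniformly labelled. That mixture, without EB3, gets the three days of kinesin measurements beside GDP microtubules. I'll report the numbers as coming from a cap mimic.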